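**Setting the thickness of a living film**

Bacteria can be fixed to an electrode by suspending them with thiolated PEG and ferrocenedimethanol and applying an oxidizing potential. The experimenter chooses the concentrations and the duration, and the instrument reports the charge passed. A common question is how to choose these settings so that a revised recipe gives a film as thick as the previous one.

Charge counts mediator oxidation, whether or not crosslinks follow. Live cells probably reduce the mediator again, so gel grows only when oxidant arrives faster than they remove it. Below about 2 mM ferrocenedimethanol, running longer to match charge therefore adds little gel, even with modest cell loading. Choose concentration first, starting at 5 mM and +0.8 V with cells present. If thickness stays flat as charge rises, add mediator. Adjust time only once growth is reliable. The threshold comes from one E. coli formulation and runs up to two minutes, so check yours at several concentrations.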